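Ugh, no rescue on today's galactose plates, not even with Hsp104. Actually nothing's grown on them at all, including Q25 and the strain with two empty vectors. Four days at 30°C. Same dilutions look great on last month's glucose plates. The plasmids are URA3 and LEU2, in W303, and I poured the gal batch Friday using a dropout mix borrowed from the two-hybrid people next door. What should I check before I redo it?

Check the label on the borrowed dropout mix, because your plates almost certainly lack tryptophan. Two-hybrid mixes usually omit Leu and Trp, and often His and Ade too. Standard W303 is trp1, his3 and ade2, and your plasmids cover none of those, so even the empty vector strain can't grow.

I'd go in this order:

1. Confirm what the mix omits. You need one lacking only Ura and Leu. Theirs probably contains uracil, so even with supplements it wouldn't select for your URA3 plasmid.

2. Test a Friday plate. For 25 mL of agar, spread 100 µL each of 10 mg/mL tryptophan and histidine, plus 500 µL of 2 mg/mL adenine. Let it dry, then streak the empty vector strain on it and on an untreated plate. Growth only with supplements in two or three days settles it.

3. If the mix is right, check Friday's recipe. Per liter, you want 6.7 g yeast nitrogen base with ammonium sulfate and without amino acids, dropout mix as labeled, 20 g agar and 20 g galactose. The 1.7 g/L nitrogen base needs 5 g ammonium sulfate added. Add filter-sterilized galactose after autoclaving, at about 55°C.

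4. If the recipe is right too, streak your strain beside a known Gal+ strain on YP galactose and YP glycerol. If both fail on galactose, replace the sugar. If only yours fails, go back to the freezer stock. No growth on glycerol points to petites, which often struggle on galactose.

If the label shows Trp is missing, skip the tests and repour today, making glucose and galactose plates from the same base so that the glucose set controls for the medium. Start fresh cultures in selective 2% raffinose for prompt induction, then spot fivefold dilutions from an OD600 of about 0.5. Q25 and the empty vectors should be up in two to three days.

Today's plates say nothing about rescue, so don't count Hsp104 out.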